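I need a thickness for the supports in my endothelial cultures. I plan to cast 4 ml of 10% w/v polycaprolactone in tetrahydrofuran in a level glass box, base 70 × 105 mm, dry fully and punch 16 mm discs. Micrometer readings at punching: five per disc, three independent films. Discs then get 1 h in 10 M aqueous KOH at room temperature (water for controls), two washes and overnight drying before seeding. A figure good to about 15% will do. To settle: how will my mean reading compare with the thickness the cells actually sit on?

The reading should match the final support: 0.4 g of polymer at about 1.14 g/cm³, spread over 73.5 cm², gives roughly 48 µm. The KOH comes after measurement, though, so could it thin or perforate the discs? Exceeding my tolerance would mean losing about 7 µm, or 3.5 µm per face. Polycaprolactone is hydrophobic and semicrystalline, so aqueous alkali barely penetrates and erodes it slowly. An hour at room temperature should remove roughly a micrometre at most, leaving the discs intact. My mean at punching will therefore represent the thickness under the cells well within 15%, for treated and control discs alike.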